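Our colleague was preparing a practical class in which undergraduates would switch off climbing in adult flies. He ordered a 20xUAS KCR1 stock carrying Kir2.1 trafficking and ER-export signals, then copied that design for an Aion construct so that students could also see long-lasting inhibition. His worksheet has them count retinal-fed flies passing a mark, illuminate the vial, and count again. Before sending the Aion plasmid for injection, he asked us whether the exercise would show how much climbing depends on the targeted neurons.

The usual approach is to reuse a strong vector and accept any drop with light as success, but this never checks whether the flies were normal beforehand. Strong expression of an opsin with these signals sometimes disturbs behavior without activation. Poor climbers can still get worse under light, so the demonstration would appear to work while understating the neurons' role. Dark leak and protein overload are possible causes, though neither is proven.

We recommend these revisions, of which the first two matter most.

1. Match each vector to its protein. Move Aion into a 5xUAS backbone such as pUAST-attB, since that level can silence whereas 20xUAS can damage the baseline. The attP2 site is a workable choice. Keep the validated 20xUAS KCR1 stock, because KCR1 is untested at 5xUAS. Do not rely on adding a mammalian Kv2.1 soma-targeting motif for extra potency.

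2. Run driver-only and effector-only vials beside retinal-fed experimental flies that have had no activating light. If climbing differs, shield the flies from windows and screens, since slow channels accumulate dim light over minutes. Give Aion flies closing light and repeat. If they still lag, reduce expression.

3. Count climbers before, during, and after inhibition. For Aion, begin with roughly 5 seconds of 460 nm light at 8 mW/cm², and close with 595 nm light. Adults may need different illumination from larvae.

4. Include GtACR1 or Kir2.1 under the same driver as a reference, particularly because KCR1 sometimes silences incompletely.

5. Give the class the lowest-expressing tested line that climbs normally, is adequately inhibited, and recovers. Add UAS copies only if inhibition is weak with enough retinal and light. Keep the landing site fixed and repeat the unlit comparison.

Support for 5xUAS Aion comes from a single larval neuron type, so he should complete these checks in adults before term begins.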